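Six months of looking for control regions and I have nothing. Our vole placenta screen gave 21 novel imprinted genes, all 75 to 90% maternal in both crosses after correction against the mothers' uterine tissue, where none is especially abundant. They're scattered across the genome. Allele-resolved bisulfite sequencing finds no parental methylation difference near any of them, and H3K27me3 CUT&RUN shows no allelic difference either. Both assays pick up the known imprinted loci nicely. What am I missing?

My best bet is that these genes aren't imprinted, and you're seeing RNA from the thin band of maternal cells touching invasive trophoblast. These cells cling to the fetal sample but are diluted in bulk uterus, so their specialised genes escape your correction and look maternal in both crosses. Maternal blood and immune cells can do the same. Having 21 scattered genes, all maternal and with neither mark, fits that well, though it doesn't disprove imprinting.

I'd pause the search for control regions, treat the genes as unresolved and work through these in order.

1. Look for alleles the embryo didn't inherit. Wherever the mother is heterozygous and the fetus homozygous, her untransmitted allele in placental RNA reveals maternal cells. Contamination predicts that it will make up roughly 25 to 40% of these genes' reads at your biases, while imprinting predicts essentially none. If your voles are outbred, existing reads plus maternal and fetal genotypes may settle it.
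2. Look up the 21 genes in mouse placental and decidual single-cell data, ideally spatial, then check a few by RNA in situ hybridisation on vole placenta with decidua attached. Expression in decidual cells bordering trophoblast, uterine NK cells, macrophages or blood would point to the source. Trophoblast expression doesn't clear a gene, because both sides often express it. Also check whether the biases rise and fall together across samples, tracking markers such as Ptprc, Prf1 or adult globins, although these miss decidual cells.
3. Measure allelic expression in cultured or purified trophoblast of verified fetal genotype, with maternal blood and implantation-site decidua alongside. Contaminating transcripts will disappear or move towards 50%, while known imprints hold.
4. If your lines are inbred, cross F1 mothers to a parental line to create informative untransmitted alleles. Embryo transfer into genetically distinct females is the fallback, if it's feasible in your voles.

Any gene that survives deserves another look. Its control region could be distant, or its mark transient, since oocyte-derived H3K27me3 is largely lost by implantation, although that mechanism usually gives paternal expression. Gametes and early embryos would be the place to look.

If none survives, your negative assays were right, and showing how uterine correction fails is worth writing up.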